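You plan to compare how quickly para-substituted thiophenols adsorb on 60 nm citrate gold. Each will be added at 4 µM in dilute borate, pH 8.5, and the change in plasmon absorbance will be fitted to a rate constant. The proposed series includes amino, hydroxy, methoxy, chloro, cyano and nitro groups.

A quick fit would report particle clumping as adsorption. Amino, hydroxy and methoxy thiophenols aggregate this gold despite their polarity, so their absorbance traces cannot be read simply as surface coverage.

Look up each group's Hammett σp before assembling the series. Those three electron donors fall below about −0.2, while reporters above that value leave newly coated particles dispersed. Choose among the latter for Raman bands you can follow over time. Here, remove the three donors and measure the kinetics with chloro, cyano and nitro.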